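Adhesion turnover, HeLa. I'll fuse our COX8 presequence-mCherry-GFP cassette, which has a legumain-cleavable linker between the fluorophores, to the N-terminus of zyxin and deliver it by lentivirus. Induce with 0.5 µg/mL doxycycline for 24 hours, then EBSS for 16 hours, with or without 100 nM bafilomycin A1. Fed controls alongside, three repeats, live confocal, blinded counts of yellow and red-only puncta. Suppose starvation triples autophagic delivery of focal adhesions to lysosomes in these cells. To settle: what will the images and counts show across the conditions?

The images will show yellow mitochondria, with little or no labelling of adhesions, and the counts will not report the threefold increase.

A tandem fluorescent tag alone would be unlikely to displace zyxin, which finds adhesions mainly through its C-terminal LIM domains. However, this cassette puts the COX8 presequence at the very N-terminus, directing the whole fusion into the mitochondrial matrix. The legumain site cannot rescue it, because that enzyme acts in acidic endosomes and lysosomes.

Fed cells should therefore have a yellow network and occasional red-only puncta, which represent mitochondrial material in lysosomes. EBSS may add some, probably modestly, since starved mitochondria tend to elongate and escape autophagy. Bafilomycin will suppress red-only puncta under both feeding conditions by preventing acidification and GFP quenching. That pattern could look like success while actually measuring mitophagy.

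I should rebuild the construct as mCherry-GFP-zyxin without the presequence, then confirm that it overlaps with paxillin at adhesions, and not with a mitochondrial marker, before starting the starvation series.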